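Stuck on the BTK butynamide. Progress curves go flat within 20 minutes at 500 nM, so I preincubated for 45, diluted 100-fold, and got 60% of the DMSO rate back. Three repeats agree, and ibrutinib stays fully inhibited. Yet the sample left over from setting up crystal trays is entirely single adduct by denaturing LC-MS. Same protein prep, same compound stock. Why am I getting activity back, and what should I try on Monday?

My best bet is that only about 40% of the BTK was labelled before dilution. The crystallography sample probably had much more compound and time, and butynamide adducts rarely reverse. I'd consider these causes in order:

1. Labelling was too slow. Flat progress curves count all inhibited enzyme, including complexes that can still dissociate, and a mild electrophile may need hours more to become irreversible. That needs testing for BTK. Dropping to 10 times IC50 could slow labelling further, and BTK preincubated without ATP may react differently.
2. The compound ran out. At 100 times assay concentration, BTK may exceed 500 nM. Check the arithmetic, although ibrutinib working at the same concentration would exclude this.
3. The plateau was an artefact. If the DMSO curve also flattens, suspect substrate depletion or detector saturation and use less enzyme.

On Monday, preincubate with your original concentration and with 5 µM, keeping the latter at least fivefold over BTK. Sample at 45 minutes, 2 hours and about 12 hours, with equally aged DMSO and ibrutinib controls, since BTK alone may lose activity. Spin desalt before diluting, since 50 nM carryover could mimic irreversibility. Acid quench a portion for LC-MS, where adduct fraction should match activity lost. Recovery falling towards zero as adduct rises confirms slow inactivation. If it is still falling, add a later point.

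Look at your existing traces too. An immediate 60% rate fits incomplete labelling, whereas upward curvature suggests dissociation, possibly of compound that had bound but not yet reacted. Finally, desalt and assay the crystallography leftover. If it stays inactive, the adduct is stable. If activity returns, repeat its MS to look for adduct loss.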